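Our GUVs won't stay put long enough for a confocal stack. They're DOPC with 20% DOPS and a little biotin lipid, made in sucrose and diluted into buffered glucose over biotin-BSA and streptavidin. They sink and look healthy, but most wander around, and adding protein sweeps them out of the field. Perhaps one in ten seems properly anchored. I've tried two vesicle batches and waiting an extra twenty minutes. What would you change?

I'd add salt to the outside solution first. With 20% DOPS, your vesicles are repelled by the negatively charged BSA, glass and native streptavidin, and in lightly buffered glucose that can keep biotin out of reach of its binding sites. Try 50 mM NaCl in place of about 100 mM glucose, matching the osmolarity to the sucrose inside. Compare 0, 25, 50 and 100 mM in neighbouring wells, wait 15 minutes, and count how many survive a gentle buffer addition. Use the lowest concentration that holds, because strong adhesion tenses and bursts GUVs.

If you already have that much salt, or it doesn't help, check these in order:

- The biotin may be too scarce or too close to the membrane. Use 0.5 to 1 mol% DSPE-PEG2000-biotin, whose spacer improves its reach.
- Leftover streptavidin in solution may be coating the vesicles before they land. Rinse five to ten times without letting the surface dry.
- The coating may be poor. Use 1 mg/ml biotin-BSA for 20 to 30 minutes, rinse, then apply 0.1 mg/ml streptavidin for 10 to 15 minutes. Fluorescent biotin should stain it evenly, well above a control without streptavidin. Avoid milk blockers, which contain biotin.

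A batch without DOPS is a useful deciding test. If it anchors in your present buffer, charge is the problem, and if it also wanders, look at the biotin or coating.

Even anchored GUVs can be torn off by flow, so add protein slowly, in about a tenth of the chamber volume, away from the field. Match its osmolarity too, watching for glycerol in the stock, and cover the chamber to stop evaporation currents.

If your protein needs low salt, try 1 to 2 mM magnesium chloride, bearing in mind that it binds PS and may alter protein binding. Neutravidin is less negative than native streptavidin and worth comparing in a neighbouring well, though the BSA and glass may still repel the vesicles. If tethering still fails, premix the protein and vesicles and let them settle in a sealed chamber, or embed them in about 0.5% low-melting agarose for endpoint stacks.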